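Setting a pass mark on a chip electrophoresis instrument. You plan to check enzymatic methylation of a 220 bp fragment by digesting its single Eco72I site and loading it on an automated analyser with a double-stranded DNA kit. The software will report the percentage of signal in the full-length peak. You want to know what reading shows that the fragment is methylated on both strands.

The full-length peak alone cannot show this. In short duplexes given 1.8 units per pmol for 16 hours at 37 °C, denaturing gels show complete cutting without methylation, partial cutting with either strand methylated, and almost none with both. Hemimethylated DNA can therefore pass for finished product. Its response in a 220 bp fragment is unproven, and any molecules that are merely nicked would look intact on your chip.

Start with these steps.

1. Prepare unmethylated, top-methylated, bottom-methylated and fully methylated controls matching your fragment's flanks and length.

2. Digest them beside the sample, with the same units per site and incubation time.

3. Split the control digests between the chip and a urea gel suited to these sizes. If cutting appears only with urea, read samples on denaturing gels.

4. Confirm complete cutting of the unmethylated control, resistance of the fully methylated one and measurable cutting of both hemimethylated ones. Take the lower hemimethylated cut fraction as h.

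A sample's cut fraction C then indicates incomplete methylation between C and C/h. For a tolerance T, pass only samples with C no greater than hT.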